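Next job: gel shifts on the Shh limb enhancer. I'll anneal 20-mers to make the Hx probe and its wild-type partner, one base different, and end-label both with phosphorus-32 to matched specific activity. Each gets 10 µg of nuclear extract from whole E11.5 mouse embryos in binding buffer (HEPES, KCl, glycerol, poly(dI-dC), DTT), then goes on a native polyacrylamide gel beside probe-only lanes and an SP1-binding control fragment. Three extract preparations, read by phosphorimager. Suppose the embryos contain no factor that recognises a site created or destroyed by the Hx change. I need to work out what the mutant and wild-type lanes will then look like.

Think about what your probe meets on entering the tube. Ten micrograms of embryo nuclear extract contains many DNA-binding proteins, and within minutes some will occupy its ends, its backbone or short motifs in the 19 unchanged base pairs. Poly(dI-dC) diverts much of this binding, but rarely all of it. Complexes that survive loading and the run will give bands even without an Hx-specific factor. Both probes offer those proteins essentially the same surface.

Could the single substitution still make the lanes differ? It might slightly alter duplex shape or stability, but a properly annealed 20-mer should remain paired in salt-containing buffer and a cool gel. A distinct extra band would require something more substantial, such as excess labelled single strand in one preparation. Your probe-only lanes should reveal that if the free DNA stays on the gel. Matched specific activity removes the other obvious source of unequal intensity.

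You should expect essentially matching mutant and wild-type lanes, each with strong free probe at the bottom and probably several shifted bands, perhaps with some smear or material in the wells. Positions and intensities should be similar within each pair, although the pattern may vary between extracts. No band should reproducibly appear or disappear with Hx. The probe-only lanes should show just free DNA, and the SP1 fragment should give its own shift if the extract is active.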